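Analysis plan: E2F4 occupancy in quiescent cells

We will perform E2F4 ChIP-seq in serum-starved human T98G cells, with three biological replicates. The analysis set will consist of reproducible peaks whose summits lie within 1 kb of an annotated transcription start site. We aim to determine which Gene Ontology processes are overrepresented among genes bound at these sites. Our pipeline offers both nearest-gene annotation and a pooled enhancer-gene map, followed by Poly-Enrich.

Assignment needs extra care when distal peaks pass through an enhancer map, because the map significantly surpasses nearest-gene annotation only if unlinked peaks are then sent to their nearest gene. That concerns peaks more than 5 kb from a start site. All of ours will lie within 1 kb, so none needs an enhancer link or can be lost for lacking one. We will therefore assign each peak to the gene with the nearest start site, run Poly-Enrich, and report terms at a false discovery rate below 0.05.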